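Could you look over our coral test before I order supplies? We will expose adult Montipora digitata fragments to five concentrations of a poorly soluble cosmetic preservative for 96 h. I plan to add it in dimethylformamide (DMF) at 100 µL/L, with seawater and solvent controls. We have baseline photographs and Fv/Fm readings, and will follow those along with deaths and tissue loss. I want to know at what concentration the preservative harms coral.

Every reading from a treated fragment will come from an animal exposed to two chemicals, and your solvent control can reveal only the effects you record. Within 96 h, DMF below the customary 100 µL/L can make this species eject its mesenterial filaments, or digestive threads. Your four endpoints can miss that stress even at about fifteen times the limit.

Leave the DMF out if you can. Stir excess preservative in seawater, in glass, for at least 48 h at test temperature. Let it settle for at least an hour, then collect the central 80% with a glass pipette, avoiding particles. Dilute this saturated stock with seawater to make your series. Renew at 48 h, analyse fresh and aged water, and report mean measured concentrations if they fall outside 80–120% of nominal.

If you need DMF, aim for about 6 µL/L or less, equal across treatments. The evidence comes from one clone and establishes no safe dose, so score filament ejection and deep polyp retraction in both controls under a stereomicroscope. If solvent controls respond more often, reduce the DMF and treat the results as potentially confounded.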